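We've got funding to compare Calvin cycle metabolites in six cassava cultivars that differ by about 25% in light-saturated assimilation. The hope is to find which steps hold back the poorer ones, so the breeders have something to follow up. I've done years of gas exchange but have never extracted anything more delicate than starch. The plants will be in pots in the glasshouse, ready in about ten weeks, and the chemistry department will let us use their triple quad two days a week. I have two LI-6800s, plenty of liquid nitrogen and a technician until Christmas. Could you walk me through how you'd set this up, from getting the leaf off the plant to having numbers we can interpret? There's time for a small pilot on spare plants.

I'd freeze leaves during steady-state gas exchange, so each metabolite profile has its own assimilation rate. Spend most of the pilot on quenching, because several pools turn over in under a second.

- Grow eight plants per cultivar in randomised blocks. Sample the youngest fully expanded leaf in the morning, including every cultivar each day, and run A/Ci curves the day before.
- Hold a central lobe at about 1,800 µmol photons/m²/s, 30°C and 420 ppm CO2 until stable, usually 20 to 30 minutes.
- Freeze-clamp with nitrogen-cooled tongs through a film-windowed chamber, without shading. If you can't adapt one, clamp a neighbouring lobe under matched conditions. Store at −80°C.
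- Grind frozen and extract about 20 mg in cold chloroform/methanol (3:7) for two hours at −20°C, with labelled internal standards. Partition with ice-cold water and freeze-dry the aqueous phase.
- Measure RuBP, 3PGA, DHAP, FBP, SBP, S7P and the hexose and pentose phosphates on C18, using 10 mM tributylamine, 15 mM acetic acid and a methanol gradient. Randomise injections, with calibration curves and a pooled QC every eight samples.

Ask the chemists about tributylamine now, because it lingers in instruments. If they refuse, use HILIC, accepting poorer isomer separation, or send extracts to a specialist lab. Order standards and 13CO2 now too.

In the pilot, spike frozen powder and run a dilution series, since cassava's latex and phenolics may interfere. Aim for 80 to 120% recovery and CVs below 15%. Include darkened leaves, where RuBP should drop sharply. Finish the main extractions before your technician leaves, keeping spare powder.

Much of cassava's SBP signal can come from outside the cycle, which standards won't reveal. Cultivars may differ, so give spare plants of each 420 ppm 13CO2 under your sampling conditions, clamping at intervals up to an hour. If SBP stays partly unlabelled while S7P labels well, multiply each by its labelled fraction at the plateau to estimate the active pools, and report raw and corrected ratios. Without labelling, trust only conclusions that survive dropping SBP.

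Express pools per leaf area and compare them with assimilation and Ci, as stomata alone could explain your 25%. High RuBP:3PGA suggests a Rubisco restriction, while high FBP:F6P or corrected SBP:S7P with low RuBP points to the bisphosphatases. Six cultivars will only give you candidates, so check enzyme activities and Rubisco activation in the spare powder before going to the breeders.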